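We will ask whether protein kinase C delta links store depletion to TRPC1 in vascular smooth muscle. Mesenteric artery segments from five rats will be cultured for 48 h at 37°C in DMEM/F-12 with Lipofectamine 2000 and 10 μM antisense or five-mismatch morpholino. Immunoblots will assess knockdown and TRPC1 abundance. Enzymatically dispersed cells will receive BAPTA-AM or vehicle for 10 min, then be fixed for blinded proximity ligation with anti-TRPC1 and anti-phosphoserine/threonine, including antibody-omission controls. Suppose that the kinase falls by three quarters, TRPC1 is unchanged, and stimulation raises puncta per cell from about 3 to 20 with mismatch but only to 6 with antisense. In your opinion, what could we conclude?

Let's start with what our tools assume about the material. Lipid transfection was developed for charged nucleic acids and exposed monolayers, whereas we have an uncharged morpholino and muscle buried in matrix. That would be a serious worry if we hadn't measured knockdown. But losing three quarters of the kinase in a wall made largely of smooth muscle means the oligomer got in, whether or not the lipid helped.

Next, are these still the cells we care about? Two days with reagent and oligomer could shift their signalling. To explain our result, though, that shift would have to suppress the antisense arm selectively or create a dependence on the kinase that fresh tissue lacks. The mismatch arm had the same handling and still responds almost sevenfold, TRPC1 is unchanged, and intact segments without serum hold their phenotype much better than passaged cells. Culture may alter the size of the response, but it is unlikely to produce this contrast.

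Then we come to the puncta. Proximity ligation reports two epitopes within a few tens of nanometres, and our phospho-antibody recognises many proteins. A phosphorylated partner, including the kinase itself, could contribute, and antibody omission won't reveal that. This limits which molecule we can say carries the phosphate, but either way we are seeing a stimulated, kinase-dependent event at the channel.

So we can conclude that protein kinase C delta is needed for most of the rise in TRPC1-associated serine/threonine phosphorylation after store depletion with BAPTA-AM. Assuming similar baselines, the increase falls from 17 puncta to 3, or roughly 80%, and residual kinase could account for the remainder. That supports the proposed link. To claim that the kinase directly phosphorylates TRPC1 or opens it, we would need site-specific evidence or current recordings, respectively.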